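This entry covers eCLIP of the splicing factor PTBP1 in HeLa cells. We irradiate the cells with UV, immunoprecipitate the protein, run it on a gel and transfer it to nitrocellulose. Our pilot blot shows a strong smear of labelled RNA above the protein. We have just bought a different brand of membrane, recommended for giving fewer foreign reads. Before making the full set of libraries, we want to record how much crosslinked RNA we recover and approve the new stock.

The smear alone can overstate recovery, because nitrocellulose can also hold RNA that was never crosslinked. Expect a little under a tenth of the signal, and occasionally a fifth or more, depending on the product. A brand carrying less RNA of its own may retain more of yours.

1. Immunoprecipitate from equal amounts of irradiated and unirradiated cells. This pairing matters most, since it reveals the signal that arises without UV.
2. Ligate biotinylated cytidine in place of the RNA adapter to make the RNA detectable.
3. Run each pair together, splitting the samples between the old and new membranes so that only the product differs. Detect by chemiluminescence.
4. Measure the region you would excise in both lanes at one unsaturated exposure, because saturation shrinks the difference. Subtract local background.
5. Divide the crosslinked signal by the non-crosslinked signal. The reciprocal approximates the UV-independent share, so a ratio of ten means about 10%.
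6. Investigate ratios below about five, which is a guide and not a validated cutoff. Control signal that falls on the other product implicates the membrane. Two weak lanes suggest poor crosslinking or recovery.
7. Search input libraries for foreign sequences to assess contamination separately. Inputs are especially vulnerable because they receive adapters only after transfer.
8. Before rejecting the stock, make libraries on both products, because visible background generally changes eCLIP enrichment little. Compare peak fold-enrichment over size-matched input, recovery of significant peaks, and enrichment of repetitive and abundant RNA families. If the membranes agree about as well as replicates on one membrane, distortion is unlikely.

Record the transfer as enriching for crosslinked RNA, with a product-dependent remainder. The evidence covers few products and the mechanism is unknown, so rely on your own ratio. Retention may be negligible, but protocols without input normalization may be less tolerant of it.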